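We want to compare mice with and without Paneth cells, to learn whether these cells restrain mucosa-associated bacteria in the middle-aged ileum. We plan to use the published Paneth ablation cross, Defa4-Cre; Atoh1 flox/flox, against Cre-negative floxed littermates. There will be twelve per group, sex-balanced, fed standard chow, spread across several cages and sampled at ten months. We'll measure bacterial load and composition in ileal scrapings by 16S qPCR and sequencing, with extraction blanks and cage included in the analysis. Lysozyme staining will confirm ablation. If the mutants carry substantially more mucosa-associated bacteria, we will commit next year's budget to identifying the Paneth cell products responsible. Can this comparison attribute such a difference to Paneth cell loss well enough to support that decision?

The usual weaknesses of a microbiota comparison are well covered. Littermates control for maternal transmission, cage is in the analysis, and blanks address reagent contamination. Sharing bacteria between cagemates would tend to shrink a difference, and twelve per group is reasonable when only a large effect will trigger spending. The harder issue is whether Paneth cells are all that the mutants will lack.

Atoh1 is required for the whole intestinal secretory lineage, including goblet cells. The specificity of this cross therefore rests on deletion staying within cells committed to the Paneth fate. That may hold well in a young adult, but Defa4-Cre is constitutive, and these mice will carry it for ten months. Occasional Cre activity in a stem cell, or reversion of a recombined Paneth-lineage cell to a stem state, would make the deletion heritable. Removing Atoh1 could itself favor reversion by weakening secretory commitment. Once such a clone takes over a crypt it persists, so events that are negligible at eight weeks could accumulate into patches of ileum without goblet cells.

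The extent of this is unknown, but it bears directly on the readout. Goblet cells supply the mucus that keeps bacteria off the epithelium, and losing them could raise bacterial load in scrapings and shift composition, just as Paneth cell loss is predicted to do. Lysozyme staining would look like successful ablation in both cases, and Cre-negative littermates cannot separate them. Publication of the cross settles the matter only if its specificity was established in ileum at a comparable age. Otherwise, a year could be spent seeking Paneth products to explain a mucus defect.

As written, the comparison would establish a genotype effect, but would not attribute it securely enough to Paneth cells. I recommend running it with one addition: reserve an unscraped, Carnoy-fixed segment of adjacent ileum from each ten-month animal, and quantify goblet cells and mucus by Muc2 staining over enough length to reveal patches. The budget should be committed only if the bacterial excess occurs in mutants whose goblet cells and mucus are preserved.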